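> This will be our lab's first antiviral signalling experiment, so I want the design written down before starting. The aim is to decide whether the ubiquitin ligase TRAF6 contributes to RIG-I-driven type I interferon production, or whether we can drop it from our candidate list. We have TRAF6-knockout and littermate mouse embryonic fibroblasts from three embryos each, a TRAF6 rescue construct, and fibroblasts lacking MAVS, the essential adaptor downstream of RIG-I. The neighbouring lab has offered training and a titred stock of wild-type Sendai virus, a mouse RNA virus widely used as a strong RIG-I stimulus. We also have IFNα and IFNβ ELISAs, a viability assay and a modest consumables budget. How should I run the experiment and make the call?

The natural design is to infect everything with Sendai and drop TRAF6 if the knockouts look normal. Embryo variation could mislead us, but you have three per genotype and a rescue. Cell death could mimic a defect, but you have a viability assay. What nobody has measured is whether this particular stock stimulates RIG-I well in these cells.

Suppose it doesn't. From what is known of Sendai, its reputation as an inducer comes largely from preparations rich in defective genomes, which an infectious titre doesn't count. Wild-type virus also makes V and C proteins, which suppress interferon induction and signalling, including the feedback that fibroblasts need for most IFNα production. A perfectly infectious stock could therefore leave littermates and knockouts near the floor together. The MAVS knockout would reveal an outright failure, but only after you had spent the plates. Worse, a modest response could pass that control while the virus suppressed the very component that TRAF6 supplies.

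Could the neighbours' stock be a good inducer anyway? Quite easily, but I wouldn't discard a candidate on that chance when a stimulus without antagonists is readily available.

So I'd leave the virus in the freezer and buy a 5′-triphosphate double-stranded RNA ligand for RIG-I. First titrate it by transfection into littermate cells, choosing two doses that give clearly measurable IFNβ below the plateau, since strong stimulation could let other TRAFs mask a partial contribution.

Then run all six embryo lines, the knockouts carrying rescue or empty vector, and the MAVS knockout, each with both doses and transfection reagent alone. Collect supernatants at about 8 and 24 hours, measuring IFNβ at both and IFNα and viability at the end. Treat embryos as your replicates, and expect the MAVS knockout to stay silent.

Keep TRAF6 if either interferon falls consistently at comparable viability and rescue restores it. Drop it for fibroblasts only if littermates respond well and the confidence intervals exclude a loss you would care about, say twofold. Anything in between leaves it on the list.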